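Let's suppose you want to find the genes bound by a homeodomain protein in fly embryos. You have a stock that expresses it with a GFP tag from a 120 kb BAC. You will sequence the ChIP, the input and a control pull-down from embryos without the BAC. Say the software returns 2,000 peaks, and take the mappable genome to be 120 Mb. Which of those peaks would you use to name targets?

Before answering, find out how many lie in the piece of genome that the BAC came from. When Atf3 is expressed this way in adult male flies, that piece accounts for something like a quarter of the calls, and that is after subtracting the very controls you have. We don't know how far this extends to other factors and clones, which is why you count.

Get the coordinates of the full insert. Your expectation is N times L over G: total peaks, times clone length, over mappable genome size. Here the clone is a thousandth of the genome, so you expect two peaks. Real sites come in groups, so count the 120 kb on each side as well.

Why might the controls fail? Probably because of copy number. Reads from the BAC land on the native locus, multiplying both ChIP and input. Subtract one from the other, and their difference has been multiplied too. It is also possible that transgene chromatin comes down more readily. If you see an excess, the first thing to try is a fresh peak call comparing ChIP/input ratios between genotypes. Division cancels pure multiplication but leaves better pull-down untouched, so watch whether the cluster goes while known sites elsewhere survive.

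How could a peak in such a cluster earn your trust? One way is through the motif. Learn it from peaks outside the clone, then see how often random, peak-sized windows inside match it, which tells you what a match is worth. Motifs can sit unbound, and real sites can lack them. So any peak your story rests on needs ChIP-qPCR, with a native antibody or endogenous tag, in embryos free of the transgene. The BAC stock could simply hand you the same bias.

Now decide. If you find three peaks and similar flanks, keep them and flag the interval. If you find eighty between quiet flanks, set them aside, bring back only the supported ones, and report both groups with your targets.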